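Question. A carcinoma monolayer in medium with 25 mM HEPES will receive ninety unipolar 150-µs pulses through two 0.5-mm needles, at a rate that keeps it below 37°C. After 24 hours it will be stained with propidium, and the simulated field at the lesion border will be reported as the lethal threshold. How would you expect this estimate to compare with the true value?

Model answer. Thermal killing is the obvious concern, but the cells stay below 37°C.

More significant is that a brief event is assessed once, a day later. Evidence of an early effect can be removed during such a wait. In bacteria making the pigment pyomelanin, the precursor can nearly vanish while cultures are still darkening, probably through oxidation, so late analysis misses it.

Here the lesion may contract, probably through detachment and repopulation. Its border would then lie in a stronger field, giving too high a threshold. Independently, pulses this long can cover a thin cathode with insulating gas, causing local errors in either direction.

I would therefore stain at 2–4 hours, use and simulate a 1.2-mm cathode, and measure at the 0.5-mm anode. Since findings vary between laboratories, I would also watch the strongest train for bubbles and compare wells stained at several times up to 24 hours.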